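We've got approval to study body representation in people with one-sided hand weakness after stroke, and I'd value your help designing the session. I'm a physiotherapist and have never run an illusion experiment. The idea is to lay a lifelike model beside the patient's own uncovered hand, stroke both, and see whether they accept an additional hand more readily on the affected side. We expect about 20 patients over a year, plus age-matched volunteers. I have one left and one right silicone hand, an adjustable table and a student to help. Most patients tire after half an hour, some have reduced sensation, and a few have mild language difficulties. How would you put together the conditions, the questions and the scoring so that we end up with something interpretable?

I'd use four conditions, crossing affected and unaffected side with synchronous and asynchronous stroking. The asynchronous control helps separate the illusion from general agreement.

1. Assess touch, proprioception, strength, neglect and comprehension on a separate visit. Patients must be able to feel the brush.
2. Place the matching model parallel to their hand, about 12 cm towards the midline. Support the arm and drape both wrists, leaving both hands visible.
3. Brush corresponding fingers for 90 seconds, about once a second, alternating between hands for the control. Counterbalance the order. With rests, allow 25 minutes.
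4. After each block, have your student present four statements in large print and aloud: "The model felt like my hand", "Both felt like my hands", "My own hand no longer felt like mine" and, as a control, "My hand was turning rubbery". Let patients point to a pictorial 0 to 6 scale after practice questions.
5. Make "both" the primary outcome, since it distinguishes addition from replacement. Calculate synchronous minus asynchronous ratings, compare sides with a Wilcoxon signed-rank test, then compare that asymmetry with the volunteers'.

Twenty patients will only reveal fairly large effects, so plot individuals and keep sensory loss analyses exploratory. Pilot with two or three patients, and if they tire, test each side on a separate day.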